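I'd have taken big colonies for successes after yeast CRISPR editing. With two GAL1 promoters on the plasmid, they tend to be failures, probably because recombination removes editing machinery and spares those cells the strain of cutting and repair.

I also read that harmless edits can fade from mammalian cultures after polyethylenimine transfection. Edited cells probably get the largest toxic dose and trail their neighbours. Either way, the cells that prosper are those that dodged the treatment's price.

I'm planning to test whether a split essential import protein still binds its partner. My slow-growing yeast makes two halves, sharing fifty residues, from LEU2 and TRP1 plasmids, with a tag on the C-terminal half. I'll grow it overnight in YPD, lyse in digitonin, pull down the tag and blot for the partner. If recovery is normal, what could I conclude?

My overlap resembles the doubled promoter, and my split cells would trail as the transfected ones do. A rebuilt gene could encode whole protein with the same tag. That would bring down the partner, and I might wrongly announce that the halves bind normally.

So I couldn't conclude it yet. One night in YPD can restore full-length protein, probably by recombination, although the cells appear to need both plasmids. I'll select for both markers at every stage, with no leucine or tryptophan even in the last overnight culture. I'll also probe the input for both halves beside a full-length control, and interpret binding only when intact protein is undetectable.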